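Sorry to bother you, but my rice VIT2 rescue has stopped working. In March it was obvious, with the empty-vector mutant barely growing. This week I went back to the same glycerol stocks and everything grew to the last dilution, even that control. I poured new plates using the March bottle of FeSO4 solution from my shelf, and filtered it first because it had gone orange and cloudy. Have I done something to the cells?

Your cells are probably fine. The orange cloudiness means the ferrous iron has oxidised and precipitated, and filtering removed it, leaving too little in the plates to inhibit the mutant.

Make fresh 100 mM FeSO4 (27.8 mg of heptahydrate per ml) in 10 mM HCl, using pale blue-green crystals. Filter sterilise, add it to agar cooled to about 55°C, and use the plates within a day or two. Including 1 mM ascorbate slows oxidation.

Spot wild type, the empty-vector mutant and VIT2 at your March concentration and one step either side. If the empty-vector mutant struggles again, you're back in business. If it still grows, check that the medium and pH match March's, then restreak it and confirm the deletion by PCR.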